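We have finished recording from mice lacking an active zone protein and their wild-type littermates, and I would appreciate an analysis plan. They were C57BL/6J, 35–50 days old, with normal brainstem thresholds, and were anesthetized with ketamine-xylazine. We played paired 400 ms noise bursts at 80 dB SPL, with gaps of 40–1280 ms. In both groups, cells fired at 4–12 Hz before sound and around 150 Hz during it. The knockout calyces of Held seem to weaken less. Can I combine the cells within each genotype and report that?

Yes, provided the difference holds up in the usual analysis.

Reduced depression can mislead when cells are already firing quickly before the stimulus. Their synapses are probably partly depleted at baseline, so there is less left to lose. This is the concern in 129S2 × C57BL/6J hybrids, in samples with many cells above 20 Hz, and in mutants with raised spontaneous activity. Your cells all rest at 4–12 Hz, and both groups are driven equally hard. You therefore have no fast subgroup to separate and no reason to breed a new cohort.

1. Apply the same recording quality criteria to both groups, ideally blind to genotype, so that exclusions cannot create a difference.

2. Differentiate each trace and take the EPSP's maximum rate of rise as its strength. The peak itself runs into the postsynaptic spike.

3. Build each cell's baseline from spontaneous events before the first burst, collecting them across sweeps to get a stable mean.

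4. Average strength from 350 to 400 ms into that burst and divide by the baseline. Wild-type cells as quiet as yours should end up somewhere near 0.6.

5. Plot strength at the start of the second burst against the gap, and fit an exponential. A control time constant of around 200 ms is reasonable. Give confidence intervals, since cells that depress only slightly constrain the fit poorly.

6. Compare genotypes across all accepted cells, using a mixed model with animal as a random effect, or using one mean per animal.

7. Present the individual ratios, the estimated difference and its uncertainty, together with the firing rates you quoted.

If the knockout ratio is reliably higher, report that the deletion reduces sound-evoked depression at this age and under this anesthetic. Working out whether release probability or vesicle replenishment has changed will take further experiments.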